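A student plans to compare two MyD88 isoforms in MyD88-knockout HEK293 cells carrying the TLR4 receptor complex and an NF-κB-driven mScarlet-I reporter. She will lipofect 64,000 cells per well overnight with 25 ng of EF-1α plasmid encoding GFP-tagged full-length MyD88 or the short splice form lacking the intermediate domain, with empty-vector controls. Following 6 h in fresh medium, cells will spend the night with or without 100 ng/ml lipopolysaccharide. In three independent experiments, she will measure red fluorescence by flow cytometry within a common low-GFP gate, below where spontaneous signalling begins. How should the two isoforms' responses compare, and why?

MyD88 joins activated TLR4 through its TIR domain, then recruits IRAK4 using its death domain and adjoining intermediate region. The short isoform retains the TIR domain but cannot recruit IRAK4 productively.

The strong EF-1α promoter could put even dim cells above native MyD88 levels. That would matter if it drove ligand-independent assembly, but the gate excludes this range, and modest excess cannot replace a missing domain. The GFP tag could hinder assembly, but it is shared by both constructs, and a full-length response would show that it is tolerated.

Lipid reagent and endotoxin carried with the plasmid could stimulate cells early, leaving stable mScarlet behind after the medium change. With only 25 ng of clean DNA, this should be small beside 100 ng/ml lipopolysaccharide, and unstimulated transfected wells would reveal it.

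At matched low GFP, full-length MyD88 should therefore restore a clear lipopolysaccharide-induced rise in red fluorescence, while the short form should stay near empty-vector background with or without stimulation, because it cannot build a functional signalling complex with IRAK4. Any dominant-negative activity would require coexpression with full-length MyD88 to demonstrate.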